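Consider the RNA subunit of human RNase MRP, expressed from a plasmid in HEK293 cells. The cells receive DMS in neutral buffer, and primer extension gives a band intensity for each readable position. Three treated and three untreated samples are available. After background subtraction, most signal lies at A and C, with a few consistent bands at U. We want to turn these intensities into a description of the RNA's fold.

Most people would first erase the U values, or else read them as unusual structure. To see what each choice assumes, follow how a band forms.

At low modification levels, excess stop frequency is roughly proportional to dose × accessibility × chemical reactivity. For A or C, reactivity is appreciable, so differences largely report accessibility. For ordinary U at neutral pH, it is very small. A strong band therefore suggests that something has raised it, either the surroundings or a change in the base.

Pseudouridine is such a candidate, since cells make it and sequencing reports it as U. Its greater DMS reactivity rests on slim evidence that not every lab reproduces, so you must check each site. One intensity cannot separate two unknown factors, and the procedure follows from that.

1. Preserve the observation. Report replicated U and G stops above background in a separate series. Restrain folding with A and C, leaving G and U missing there alone.
2. Seek prior information by comparing the reactive uridines with catalogued modifications.
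3. Measure identity with folding removed. Combine about 30 micrograms of total RNA that has not met DMS with 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA near pH 9. Allow 10 minutes at 37 °C.
4. Make the label selective. Precipitate, then incubate for four hours at 37 °C in pH 10.4 sodium carbonate (50 mM) containing 2 mM EDTA. Adducts leave G and U but persist at pseudouridine N3.
5. Read stops against a reaction lacking CMCT. Pervasive G and U stops point to incomplete reversal, and strong natural stops remain undecidable.

Now the factors separate. A CMCT-positive site is probably pseudouridine, accessible if DMS also hits it and shielded otherwise. A DMS-only site may be ordinary U in unusual surroundings. DMS silence proves neither pairing nor an unmodified base. Lacking the second measurement, report possible pseudouridine and state the environmental alternative.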